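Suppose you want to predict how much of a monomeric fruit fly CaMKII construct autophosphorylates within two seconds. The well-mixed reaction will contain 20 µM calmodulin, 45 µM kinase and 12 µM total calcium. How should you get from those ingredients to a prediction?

Binding only fully loaded calmodulin, calculated at equilibrium, risks far exceeding a kinetic prediction. The gap can be roughly hundredfold in monomeric CaMKII models, so check for it with fly proteins.

Start from how phosphate appears. Each calmodulin lobe holds zero, one or two ions, giving nine states. Each state can bind kinase, giving nine complexes. Complexes pair and phosphorylate, more slowly when partly loaded. Write reversible mass-action binding equations, conserve calcium, and integrate the summed phosphorylation rates over two seconds. Use this result unless the equilibrium calculation matches it.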